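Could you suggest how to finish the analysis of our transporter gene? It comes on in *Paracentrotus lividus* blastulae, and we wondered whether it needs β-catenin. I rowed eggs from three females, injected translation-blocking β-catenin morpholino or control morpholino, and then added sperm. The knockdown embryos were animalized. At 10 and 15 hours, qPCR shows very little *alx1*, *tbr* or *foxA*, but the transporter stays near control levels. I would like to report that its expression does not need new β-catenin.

Your reading is reasonable, and the ordinary analysis will do. An unchanged transcript can mislead when the morpholino goes in after fertilization, because in this species about 20 minutes of translation supplies enough β-catenin to activate skeletogenic genes, even in embryos that end up animalized. You added sperm after injecting, so the block was already present for that burst. The loss of *alx1* and *tbr* confirms that the early input was removed.

For each female and stage, subtract the mean Ct of your stable reference genes from the transporter Ct to get ΔCt. Subtract the control ΔCt from the knockdown ΔCt to get ΔΔCt. Provided amplification efficiencies are close to 100%, relative expression is 2^(−ΔΔCt). Treat females as the replicates, calculate the confidence interval on the Ct scale, and plot the lineage markers beside the transporter.

Then report that its overall transcript level shows no detectable requirement for newly translated β-catenin at these stages. Give the interval so that readers can see how large a reduction remains possible. You do not need another injection series.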